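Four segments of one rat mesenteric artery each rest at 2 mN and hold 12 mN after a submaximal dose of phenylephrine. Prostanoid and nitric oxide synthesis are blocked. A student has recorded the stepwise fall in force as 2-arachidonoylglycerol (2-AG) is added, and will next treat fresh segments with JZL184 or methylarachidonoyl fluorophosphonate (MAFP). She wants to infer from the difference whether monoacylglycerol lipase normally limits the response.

Begin with what the transducer reports. For baseline B, contracted tension C and current tension T,

R = 100 × (C − T)/(C − B).

To a first approximation, the fall C − T is the sum of relaxation to 2-AG (A), drift with time and vehicle (D), and relaxation caused by the inhibitor itself (I). With equal contractions and drift, the treated and control responses differ by

ΔR = 100 × (ΔA + I)/(C − B).

Only ΔA answers the question. With this student's 10 mN contraction, every 1 mN of I would add ten points of false potentiation. Tone lost before C is read shrinks the denominator instead, and extra phenylephrine restores the force while leaving the drug's action in place. The design must therefore make I negligible.

JZL184 above 300 nM and MAFP above 30 nM may relax these arteries, making the familiar 1–10 µM a poor choice. Both bind covalently, however, so inactivated enzyme accumulates and time can substitute for concentration. The procedure follows from this.

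1. Choose 300 nM JZL184 or 30 nM MAFP for 40 minutes. This suffices for potentiation, though inhibition may be incomplete.
2. Measure I by omitting 2-AG and comparing inhibitor with vehicle in contracted segments over a full curve's duration. Lower the concentration until they agree, since the thresholds are only loosely established.
3. Apply 2-AG cumulatively from 1 nM to 10 µM and compute R.
4. Compare pEC50 values where there is a plateau, and areas under the curves where there is none.
5. Require enhancement by both drugs, because MAFP has other targets, and no enhancement of anandamide.
6. Confirm that 3 µM capsazepine nearly eliminates the response, as expected for sensory nerve TRPV1.
7. If ΔR is near zero, incubate longer or verify inhibition before raising the concentration. Give arterial homogenate 1 µM deuterated 2-AG for 20 minutes and measure the remaining 2-AG plus 1-AG by mass spectrometry. Little should survive without inhibitor.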